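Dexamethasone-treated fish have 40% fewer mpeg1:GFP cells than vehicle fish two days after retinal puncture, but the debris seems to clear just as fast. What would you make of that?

Most likely, clearance has spare capacity: the remaining microglia and macrophages each eat more, and Müller glia also engulf dying cells. Two other explanations are worth checking:

- The cells may be present but unlabelled. In the first days after a destructive retinal lesion, mpeg1 reporters can miss many apparent macrophages. Whether dexamethasone changes that fraction is uncertain, so count L-plastin-positive cells in both groups regardless of GFP, using Mpx to exclude neutrophils. If the gap closes, the drug probably changed labelling rather than numbers.
- There may be less debris to clear if dexamethasone reduces secondary cell death. Compare TUNEL counts at about 12, 24, 48 and 96 hours, which could also reveal a missed delay.

Start by staining spare sections for TUNEL, L-plastin and glutamine synthetase, scoring corpses as inside leukocytes, inside Müller glia or free. With GFP alone, corpses in unlabelled macrophages would look free. More corpses per macrophage, or more in glia, suggests compensation, while more free corpses suggests impaired uptake. If that is ambiguous, deplete phagocytes with a CSF1R inhibitor and see whether clearance slows.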